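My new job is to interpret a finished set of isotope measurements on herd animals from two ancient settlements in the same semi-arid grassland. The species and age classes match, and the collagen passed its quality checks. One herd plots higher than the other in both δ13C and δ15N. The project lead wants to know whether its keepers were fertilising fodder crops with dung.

I can't credit dung with the whole nitrogen gap, because that herd may simply have grazed more wild C4 herbs. Their δ15N can sit 1–5‰ above that of coexisting C3 herbs, with 2.3‰ a reasonable starting point for country like semi-arid northern China. I'll derive each herd's C4 fraction from δ13C, multiply the difference by the offset, and deduct the product from the gap. Only a remainder clearly beyond its uncertainty would suggest manuring. The pattern isn't found everywhere, so I'll see whether contemporary wild grazers show it too.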